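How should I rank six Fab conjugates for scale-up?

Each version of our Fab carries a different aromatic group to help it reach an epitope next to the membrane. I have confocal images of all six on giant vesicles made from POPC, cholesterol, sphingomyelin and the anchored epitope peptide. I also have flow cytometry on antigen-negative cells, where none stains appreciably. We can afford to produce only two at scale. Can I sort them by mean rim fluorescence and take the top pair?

Best answer: That could select your two stickiest molecules. Aromatic conjugates can bind bare vesicles containing no epitope, even when they leave antigen-negative cells unstained. Cells are probably shielded by their glycocalyx, which your vesicles lack. Tight packing will not protect you, because cholesterol and phosphatidylethanolamine increase this binding, probably as their small headgroups expose hydrophobic sites.

Give the vesicles a polymer coat before ranking anything.

1. Keep POPC, cholesterol and sphingomyelin at 2:2:1 and add DSPE-PEG2000. A good first mixture is 38.8, 38.8, 19.4 and 3 mol%, respectively. Substitute lipid dye for a little POPC.

2. Make peptide-free batches spanning 0 to 5 mol% PEG-lipid. Find your stickiest conjugate on the uncoated batch, then apply it across the series at your working concentration, for example 250 nM for 15 minutes. Run unmodified Fab alongside.

3. Divide equatorial rim intensity by background for at least 20 vesicles per condition. A ratio of 1 means no detectable binding. Take the lowest PEG level at which the conjugate matches unmodified Fab, probably 2–3 mol%. This step matters most, and it needs repeating whenever the lipids change.

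4. Add anchored peptide to that mixture in organic solvent, starting at one per 250 lipids, and electroform.

5. Test all the conjugates and the parent Fab on coated vesicles with no peptide, intact epitope, or a mutant whose critical residues are replaced by alanine. Only the intact epitope should give signal. Confirm the pattern on cells with and without antigen.

6. Include epitope-bearing PEGylated POPC vesicles, which may need 5 mol% PEG-lipid, as a positive control. The parent may bind these yet miss the epitope in thicker, stiffer cholesterol-rich membranes, so that alone does not indicate failed reconstitution.

Now rank the candidates that pass. The evidence for these amounts is narrow, and matching cellular specificity does not guarantee matching affinity, so check your top pair on cells before ordering.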